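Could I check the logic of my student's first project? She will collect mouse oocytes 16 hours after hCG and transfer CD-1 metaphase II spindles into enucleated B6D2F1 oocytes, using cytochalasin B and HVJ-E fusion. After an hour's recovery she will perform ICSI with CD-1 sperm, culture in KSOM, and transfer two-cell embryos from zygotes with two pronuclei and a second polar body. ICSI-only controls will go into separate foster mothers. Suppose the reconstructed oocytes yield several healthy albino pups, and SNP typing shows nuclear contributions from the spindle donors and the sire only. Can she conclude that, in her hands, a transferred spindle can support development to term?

We are testing a claim that something can happen, so efficiency hardly matters. What we need to exclude is a healthy pup whose maternal chromosomes came from anywhere other than a transferred spindle.

For a beginner, the obvious route is incomplete enucleation. If the recipient spindle stayed alongside the donor's, we would expect an extra pronucleus, and the zygote would be discarded. If it stayed and the donor karyoplast failed to fuse, we could get a convincing zygote with two pronuclei and a second polar body. But B6D2F1 carries functional tyrosinase on both homologues, so that pup would be pigmented and carry B6 or DBA/2 alleles. Both coat colour and genotype exclude this.

Next we can consider activation during handling, since oocytes become easier to activate as they age after hCG. A CD-1 parthenote would be genetically albino, but imprinting prevents ordinary parthenotes from reaching term, and these pups carry the sire's alleles. Androgenotes fail for the corresponding reasons.

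That leaves albino pups that never came from reconstructed oocytes. The ICSI controls could be genetically indistinguishable if they use the same donors' eggs, but they go into separate mothers. An albino foster mated to an incompletely vasectomized albino male could deliver her own litter, which would fool us if we had only coat colour. However, CD-1 is outbred, so individuals can be distinguished, and the stated SNP result assigns the pups to the spindle donors and the sire.

Some CD-1 cytoplasm and mitochondria will travel with each spindle. That would matter for a claim of complete mitochondrial replacement, which she is not making. Likewise, damage from cytochalasin, HVJ-E or injection could lower her yield but could not create a false success.

We are left with no credible alternative origin for those pups. Given that result, she can conclude that a transferred spindle supports development to term in her hands, and she should run the project as planned.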